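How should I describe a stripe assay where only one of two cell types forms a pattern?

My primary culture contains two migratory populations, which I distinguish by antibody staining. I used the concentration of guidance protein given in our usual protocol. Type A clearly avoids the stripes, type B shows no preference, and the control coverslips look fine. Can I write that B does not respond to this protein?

Not yet. B might stop on the protein, and that can demand a heavier coating than A needs for avoidance. Rerun your usual concentration next to one at least five times higher, with matched controls for both, and count A and B independently. With EphB1-Fc, for instance, you would go from 10 µg/mL plus 30 µg/mL clustering antibody to 50 plus 80. If B piles up, check motility before calling it arrest. If nothing changes, write "no preference at the doses tested," since there is no established universal threshold.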